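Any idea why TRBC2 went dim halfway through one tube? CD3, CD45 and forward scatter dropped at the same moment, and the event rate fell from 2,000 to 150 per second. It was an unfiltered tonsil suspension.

That was almost certainly a partial clog from a clump of tonsil cells. An obstruction cuts the event rate and disturbs the cells' path and timing through the lasers, so scatter and fluorescence fall together. A TRBC2 staining problem wouldn't do that.

1. Remove the tube and prime or backflush. Run the instrument's recommended cleaner, typically 10% bleach, for five to ten minutes, followed by water for the same time.
2. Run QC beads to confirm that intensities and CVs have recovered. If they haven't, or if the tube ran nearly dry, check the sheath level and purge any air, which can look similar. If a second clean fails, call the facility staff.
3. Pass the remaining sample through a 35–40 µm mesh just before running, and dilute it to about 2–5 million cells per mL in buffer with 2 mM EDTA. If it is stringy, first treat it with DNase I at about 100 µg/mL for 15 minutes in EDTA-free medium containing magnesium and calcium.
4. Rerun while watching forward scatter against time. You shouldn't need to restain.

If there is no sample left, use a time gate to keep only the stable stretch before the drop, which is usable if it contains enough T cells. Exclude everything afterwards, because artificially dim TRBC2 could make a normal population look skewed.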